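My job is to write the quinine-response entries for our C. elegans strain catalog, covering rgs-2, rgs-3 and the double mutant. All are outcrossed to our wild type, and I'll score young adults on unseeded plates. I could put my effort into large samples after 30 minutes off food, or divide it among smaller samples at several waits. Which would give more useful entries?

Genetic background would be most people's first concern, but the outcrossing largely deals with it.

What bothers me is assigning lasting labels from one observation of strains with unequal handicaps. Anything that gets there slowly is liable to be listed as never getting there. Phage selections go wrong like this when they stop after the traditional few rounds, while rare sugar binders are still too scarce to find.

My traditional stopping point would be the half hour, and I'd end up cataloging the double mutant as insensitive. Large samples would only make that entry more convincing. The singles have crossed from poor avoidance into hypersensitivity by 30 minutes, but the double crosses at 45 to 60, probably because hunger has more excess signaling to quiet.

I'll take several waits, then: 10, 30, 45 and 60 minutes, with different animals and a wild-type group at each. I need buffer, 1 mM and 10 mM quinine, and at least 40 worms per condition over three days. I'll extend any curve that hasn't leveled off, and each entry will show the difference from wild type by dose and time.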